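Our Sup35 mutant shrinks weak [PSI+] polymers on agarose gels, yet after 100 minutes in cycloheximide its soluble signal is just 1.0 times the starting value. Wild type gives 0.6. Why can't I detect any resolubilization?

You may already be detecting it, because the comparison that matters is with wild type's 0.6, not with 1. Cycloheximide stops synthesis, but existing monomer keeps joining polymers, so the soluble signal reports release minus capture. In weak [PSI+], capture normally wins. Your mutant's 1.0 could mean that extra release balances capture, which fits the smaller polymers, or simply that it joins polymers more slowly.

To separate these, split each culture between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride to inhibit Hsp104. Sample at 0, 30, 60 and 100 minutes in at least five independent cultures, treating wild type the same way. If the mutant reliably stays above wild type and guanidine restores its decline, that supports enhanced resolubilization, though it doesn't give a rate or show net clearance. Polymers should also be larger with guanidine. If the mutant stays flat in both, slow capture is more likely.

Also check the starting soluble fraction. Weak [PSI+] already leaves plenty of monomer, and if your mutant is 80 percent soluble, even complete dissolution gives only 1.25. Compare unboiled and boiled SDS samples, express monomer as a fraction of total, and use a dilution series to rule out saturation. Steady totals will also exclude degradation hiding a rise. Plate the starting culture too, since cells that have lost the prion dilute any change.

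If the soluble background is too high, follow loss of polymer on your agarose gels, or try strong [PSI+], where a small release is easier to see. It needs its own wild-type baseline, which may not fall at all.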